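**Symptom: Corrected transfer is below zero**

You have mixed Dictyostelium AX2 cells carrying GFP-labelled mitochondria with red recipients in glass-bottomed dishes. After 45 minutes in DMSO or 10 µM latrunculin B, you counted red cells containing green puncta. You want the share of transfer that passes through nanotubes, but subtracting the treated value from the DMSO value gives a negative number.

**Likely cause:** Your control gained tubes. Latrunculin B raises their number around 25-fold in this organism, perhaps with microtubule support. Tubes also form in latrunculin A.

**Fix:** Repeat with 50 µM cytochalasin D present throughout, and subtract that arm from a matched DMSO arm. Report the result as cytochalasin-sensitive transfer, since the drug can also hinder engulfment.

**Check:** This remedy has had little testing, so inspect unfixed cells. Latrunculin B alone should give plentiful tubes, whereas cytochalasin D, alone or combined with it, should give essentially none.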